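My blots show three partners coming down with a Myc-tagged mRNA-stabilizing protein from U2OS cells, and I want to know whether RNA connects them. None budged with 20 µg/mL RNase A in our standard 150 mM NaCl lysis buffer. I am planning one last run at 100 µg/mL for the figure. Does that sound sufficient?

More enzyme may not help, because some mRNPs resist even 100 µg/mL in that buffer, seemingly by burying their RNA. Use the higher dose, but run six tubes: plus and minus RNase at 150, 450 and 600 mM NaCl. Add the salt before digesting. After immunoprecipitation, divide each treated partner/Myc ratio by its untreated counterpart, relying on the saltiest pair whose control retains that partner. A clear fall below one indicates RNA bridging, whatever happened at 150 mM. These concentrations have limited validation, so try intermediate ones if salt alone strips a partner.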